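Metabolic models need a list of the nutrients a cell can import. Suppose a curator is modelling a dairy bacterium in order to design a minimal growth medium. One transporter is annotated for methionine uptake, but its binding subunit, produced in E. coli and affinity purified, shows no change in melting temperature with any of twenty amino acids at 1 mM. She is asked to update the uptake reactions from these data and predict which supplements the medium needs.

The medium prediction depends on whether that negative is real. Deleting methionine uptake could make the model demand needless supplements, and the present data cannot justify it. Binding subunits sometimes emerge from purification apparently still loaded with host metabolites. Their true ligand may then produce no shift, yet produce one of around 10 °C after stripping, even though theory predicts a response to millimolar ligand in both cases.

The curator should mark the reaction as uncertain, run the model with and without it, and request a repeat. The laboratory should dialyse through four vigorously mixed buffer changes and retest the same twenty amino acids at 1–2 mM, using 20–40 µM protein. Continued silence calls for unfolding in 6 M guanidine hydrochloride, two refolding dialyses, filtration and another screen once cooperative melting is confirmed. Shifts reaching about 2 °C need calorimetric confirmation before they inform the model.

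How commonly stripping rescues a screen is unsettled, so treated and untreated protein should be compared. Even a second negative would not prove that transport is absent.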